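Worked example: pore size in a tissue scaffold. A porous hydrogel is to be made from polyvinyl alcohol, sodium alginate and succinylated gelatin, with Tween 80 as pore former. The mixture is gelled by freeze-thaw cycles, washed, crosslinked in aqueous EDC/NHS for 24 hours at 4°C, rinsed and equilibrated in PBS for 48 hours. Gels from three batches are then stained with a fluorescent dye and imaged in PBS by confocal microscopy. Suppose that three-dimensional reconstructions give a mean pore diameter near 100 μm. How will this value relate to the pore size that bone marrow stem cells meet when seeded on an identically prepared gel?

Let's follow a pore from its formation to the moment a cell arrives. Tween-stabilized bubbles and ice crystals create the spaces, and freeze-thaw cycling fixes the PVA walls around them. Washing removes surfactant and some loose polymer, EDC/NHS ties the gelatin and alginate together, and the gel then swells to equilibrium in PBS. Any of these steps can change the pore, but all come before imaging and are shared by the seeded gel. Nothing is dried for measurement, so we carry the same wet structure to the microscope.

Next we turn that structure into a number. The dye marks the walls, and the pores appear as the spaces between them. Could blur or thresholding shift the boundary? They might move it by a few micrometres, which is small against 100 μm. Scattering limits us to roughly the outer few hundred micrometres, but that is also the region seeded cells meet first.

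Finally we move the gel from PBS into warm culture medium. The medium's calcium, roughly 1–2 mM, could bind alginate and tighten the network. However, ionic strength and pH barely change, and PVA crystallites and covalent crosslinks already restrain the walls and keep the gelatin from melting out. Even a 20% loss of volume would shrink diameters by only about 7%, whereas halving them would require losing nearly 90%.

So we can take the measurement as a fair estimate of what the cells meet at seeding: hydrated pores averaging about 100 μm, to within roughly 10–20%, or around five times the width of a rounded marrow stem cell. No drying or swelling correction is needed.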